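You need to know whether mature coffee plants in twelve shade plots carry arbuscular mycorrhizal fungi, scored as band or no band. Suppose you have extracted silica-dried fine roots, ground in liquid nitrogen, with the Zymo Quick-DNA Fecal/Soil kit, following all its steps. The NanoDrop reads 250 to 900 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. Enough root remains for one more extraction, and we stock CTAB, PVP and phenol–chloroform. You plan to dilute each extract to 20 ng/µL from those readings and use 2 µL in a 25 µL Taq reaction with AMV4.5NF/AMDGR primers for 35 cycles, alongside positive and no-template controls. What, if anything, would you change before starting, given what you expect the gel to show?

Readings of 250 to 900 ng/µL imply roughly 12 to 45 µg in a 50 µL eluate. A few tens of milligrams of woody root would more plausibly yield a microgram or less. With ratios of 1.1 and 0.3, most of the absorbance probably comes from phenolics and other carryover, so the true concentration might be only 5 to 20 ng/µL.

The planned dilution is about 12-fold to 45-fold, which would put roughly 0.2 to 3 ng in each reaction instead of 40 ng. That sounds damaging, but the target count matters more. If 1% is mycorrhizal DNA, there are 2 to 30 pg, or tens to hundreds of fungal genomes, each with several ribosomal copies. Thirty-five reasonably efficient cycles can make a visible band from a few hundred copies. Mature coffee is usually well colonised, so only sparse colonisation should approach the limit.

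Inhibition pulls the other way. Dilution followed by addition to the reaction reduces the carryover about 150-fold to 560-fold, with the dirtiest extracts diluted most. The kit also includes an inhibitor removal step, and absorbing strongly does not necessarily mean inhibiting Taq. Adding more extract to reach a true 40 ng would surrender that protection for template I probably do not need. Some inhibition could persist, however, and a clean positive control would not reveal it.

Shearing should hardly affect a product under 300 bases. Re-extracting with CTAB would consume the last roots to fix a failure that has not occurred. The primers can amplify some other fungi, which matters when a band is the whole result.

I would run the dilutions and PCR as planned and keep the remaining root. I am fairly confident that most or all plots will give bands. Before scoring a blank as negative, I would repeat it with a small spike of positive template, and I would sequence a few bands to check their identity.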